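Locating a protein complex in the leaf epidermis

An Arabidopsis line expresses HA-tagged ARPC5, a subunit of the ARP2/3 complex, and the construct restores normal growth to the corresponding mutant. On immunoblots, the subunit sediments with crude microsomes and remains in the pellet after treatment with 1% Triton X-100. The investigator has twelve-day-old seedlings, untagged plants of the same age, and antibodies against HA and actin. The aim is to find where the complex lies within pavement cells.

Crosslink the tissue before it meets an aldehyde. Despite its behavior in microsomes, ARP2/3 can wash out during ordinary fixation and permeabilization, leaving cells that seem to lack it. MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) links amines to thiols and secures the complex well enough to tolerate dilute Triton. Saponin has not been shown to make this step unnecessary.

Prepare PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9). Dissolve MBS in dry DMSO and dilute it just before use. Exclude Tris, glycine and thiols from the fixatives, since they consume it. Work at room temperature.

1. Immerse shoots for 20 minutes in PEM with 400 µM MBS and 0.05% Triton, without aldehydes.
2. Fix for one hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash twice for 10 minutes in PEM with 0.05% Triton.
4. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks.
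5. Shake gently for one hour in PBS with 0.1% Triton.
6. Wash twice for five minutes in PBS with 0.05% Triton and 50 mM glycine.
7. Incubate with both primary antibodies in that buffer overnight at 4°C. Wash, apply fluorescent secondaries, wash again and mount.

The evidence for MBS is limited and qualitative, so include samples without it and untagged plants, all imaged at identical settings. Actin identifies the cells that antibodies entered. Actin without HA suggests extraction, whereas the absence of both suggests an uncracked cell.

Expect granular patches, a nuclear pool and brighter puncta roughly 0.4–4 µm across. Puncta on actin bundles do not prove active nucleation. Concentrate on vacuolated pavement cells, because densely cytoplasmic cells stain unreliably, and confirm any organelle shapes by live imaging.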